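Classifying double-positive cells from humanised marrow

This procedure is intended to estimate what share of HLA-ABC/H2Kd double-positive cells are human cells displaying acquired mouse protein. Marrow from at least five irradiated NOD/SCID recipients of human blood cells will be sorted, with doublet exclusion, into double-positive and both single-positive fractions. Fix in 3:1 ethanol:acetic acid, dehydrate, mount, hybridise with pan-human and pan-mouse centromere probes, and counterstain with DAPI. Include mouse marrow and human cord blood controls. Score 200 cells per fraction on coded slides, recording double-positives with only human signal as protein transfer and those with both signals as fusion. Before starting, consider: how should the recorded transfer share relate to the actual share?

I am using DNA to explain a surface phenotype, so I need to ask whether the two origins leave different nuclei. A human cell that picked up mouse membrane should have only human centromeres, while a fused cell should have both kinds. Losing surface protein during fixation doesn't matter, because the sort has already established the phenotype.

Could a hybrid pass as purely human? If the H2Kd gene moved onto a human chromosome, centromere probes would not see it. But that cell would need to fuse, translocate that particular region, keep expressing it and lose every detectable mouse centromere. Its descendants would then have to make up a sizeable part of the double-positive fraction, in several independent mice. Hybrids do shed chromosomes, but I find that whole sequence very unlikely, and a rare instance would barely move a count of 200 cells.

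I also wonder about failed mouse hybridisation, which would turn fusions into apparent transfers. It would have to be frequent to matter. Mouse centromeric repeats are abundant, bright targets, and the mouse marrow and mouse single-positive fraction would expose a weak probe.

In the other direction, a human cell stuck to a mouse cell could be scored as fusion. Doublet exclusion should remove most such pairs, and DAPI should reveal most survivors as two adjacent cells, so I expect only a small error there.

I therefore expect the recorded transfer share to approximate the actual share, with no substantial systematic bias. Counting uncertainty is roughly seven percentage points either way per 200 cells at 95% confidence near an even split, and less near the extremes. I would go ahead as written, reading human-only double-positives as human cells displaying acquired mouse protein and reporting any mouse-only or unscorable cells separately.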